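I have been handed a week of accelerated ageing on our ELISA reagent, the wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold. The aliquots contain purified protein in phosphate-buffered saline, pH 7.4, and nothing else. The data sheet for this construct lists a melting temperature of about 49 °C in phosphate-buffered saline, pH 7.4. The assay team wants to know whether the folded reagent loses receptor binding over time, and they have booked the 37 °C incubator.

The data sheet describes the same construct in the same buffer as my tubes, and that buffer has no detergent. I can use its melting temperature (Tm).

Borrowing a Tm goes wrong when the formulation shifts it. In 0.75% CHAPS, this domain appears to melt roughly 12 °C lower, near 37 °C, so the booked incubator would unfold about half of it and I would need about 25 °C. CHAPS is the likely but unproven cause, and results for other proteins and detergents go both ways. Anyone adding detergent should check by running tryptophan fluorescence melts with and without it. Nothing has been added here, so I will go ahead as usual.

First, I check the margin. The rule of thumb is to start 10–12 °C below Tm, and 37 °C is 12 °C below.

Second, I estimate the unfolded fraction, assuming two states: 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]). With T = 310 K, Tm = 322 K, R = 8.314 J/mol/K and an illustrative unfolding enthalpy ΔH of 300,000 J/mol, I get about 1%. That is acceptable.

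Third, I will store reference aliquots at −70 °C and put the rest, tightly capped, in the incubator.

Fourth, I will pull tubes on days 0, 1, 3 and 7 and measure receptor binding against the reference. An early drop would suggest that the hold is too warm. Steady binding alone would not prove that the protein stayed folded, since it can refold on cooling, and neither would an absence of aggregates. My confidence about folding comes from the margin below a Tm that applies to these tubes.

The booking at 37 °C stands.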